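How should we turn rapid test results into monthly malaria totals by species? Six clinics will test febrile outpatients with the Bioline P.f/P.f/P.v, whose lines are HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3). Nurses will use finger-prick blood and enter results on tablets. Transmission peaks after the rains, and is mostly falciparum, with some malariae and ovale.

Best answer: Some of your species calls could rest on a single signal. Such signals earn the name "specific" against a short list of alternatives, and relatives left off that list can swell the count. Mycologists meet this with a PCR band meant to identify Verticillium dahliae, which, for unknown reasons, a similar fungus on the same crops can also give.

Your single signal is T2, and panels of falciparum and vivax say nothing about your other two species. In fact, T2 alone appears to be the usual result for both malariae and ovale. Trusting its label could inflate falciparum and leave ovale patients without relapse prevention. Laboratories' findings are mixed, so check locally.

Record each line and collect a dried blood spot before treatment. Code T1, with or without T2, as falciparum, and T3 alone as vivax. Code T2 alone as "malaria positive, species unresolved", never as provisional falciparum. Treat those patients promptly, covering possible falciparum, then run four-species PCR and tabulate the results against line pattern.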